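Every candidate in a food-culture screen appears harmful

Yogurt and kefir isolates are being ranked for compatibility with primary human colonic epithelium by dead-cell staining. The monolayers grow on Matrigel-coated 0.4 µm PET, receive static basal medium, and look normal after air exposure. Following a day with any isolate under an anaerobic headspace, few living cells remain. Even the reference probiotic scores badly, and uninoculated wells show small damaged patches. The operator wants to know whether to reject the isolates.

Repeat the screen on a better support before rejecting anything. Standard inserts can fail at an anaerobic air-liquid interface, and harmless bacteria worsen the damage. Use 8 µm PET with an anchored collagen film, since cells will not become confluent on large pores with Matrigel alone.

1. Expose 8 µm PET (100,000 pores/cm²) to plasma for 5 minutes. Treat with 5% aqueous 3-aminopropyltriethoxysilane for one hour, wash, treat with 1% glutaraldehyde for 30 minutes, and air-dry.
2. Make 1 mg/mL rat-tail collagen I in PBS containing 20 mM HEPES, 53 mM sodium bicarbonate and enough NaOH to match the stock's acetic acid.
3. With the membrane resting on silicone, cast 200 µL in a 12 mm diameter mold. Allow 30 minutes at 37 °C.
4. Remove the mold and dry for at least 5 hours at 40 °C. Give the film three water rinses.
5. Fix it to an oxygen-impermeable insert using medical double-sided tape. Disinfect in 70% ethanol, dry, and wash with PBS.
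6. Add 500 µL of 1% Matrigel for at least 30 minutes at 37 °C.
7. Culture for six days submerged and four days air-exposed. From air exposure onward, provide 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin medium at 20 ng/mL Wnt-3a.
8. Plug the top compartment in an anaerobic chamber and move it to a regular incubator. Verify that apical oxygen drops below 1% in about 18 hours, and inoculate anaerobically.

The evidence is narrow, so take each donor through the entire exposure with the reference probiotic on both supports. Score coverage over the full membrane, because detached cells escape dead-cell counts. Prefer a one-day endpoint, as death rises on day two. Include bacteria-free composite inserts, particularly for cytokine measurements, because the support itself can raise IL-8 severalfold.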